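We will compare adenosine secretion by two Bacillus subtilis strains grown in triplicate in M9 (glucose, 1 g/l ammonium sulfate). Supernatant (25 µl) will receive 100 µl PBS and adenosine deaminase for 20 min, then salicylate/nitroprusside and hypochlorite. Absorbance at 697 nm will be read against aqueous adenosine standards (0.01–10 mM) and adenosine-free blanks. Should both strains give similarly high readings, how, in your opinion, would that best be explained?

The obvious reading is that both strains secrete plenty of adenosine, in similar amounts. However, salicylate and hypochlorite detect ammonia from any source, and the medium starts with about 15 mM ammonium. Each adenosine yields only one ammonia, so fresh medium alone would read above the top standard.

Growth will consume some of that ammonium, but even a fifth left over would look like 3 mM adenosine, enough to bury submillimolar secretion. Aqueous standards and blanks do not correct for this. Two strains growing similarly would leave similar amounts, and a saturated colour reaction would flatten any remaining difference.

Each supernatant needs a matched well without deaminase, diluted into the linear range, and an adenosine spike to confirm that an increase is detectable. If the background dwarfs the enzyme-dependent signal, remove the ammonium first or measure adenosine by HPLC.

Similarly high readings are therefore best explained by residual ammonium from the M9, and they would not establish that the strains secrete equal amounts of adenosine, or any at all.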